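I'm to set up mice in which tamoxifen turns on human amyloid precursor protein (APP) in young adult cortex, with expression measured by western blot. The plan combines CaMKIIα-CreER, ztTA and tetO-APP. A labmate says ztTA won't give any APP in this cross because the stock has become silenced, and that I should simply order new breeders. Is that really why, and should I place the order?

Silencing is only a possibility. This cross does give no detectable cortical human APP after tamoxifen, despite ztTA's better published performance with a fluorescent reporter, but the cause is unknown. Buying fresh ztTA would stake months of breeding on a guess.

I don't need the explanation to make the choice. Using ROSA-LNL-tTA as the Cre-to-tTA converter raises total APP to two to three times endogenous with this driver and responder.

Before expanding, I'll breed about four triple heterozygotes for induction and four to leave untreated. At eight weeks, the first group gets fresh tamoxifen, 180 mg/kg intraperitoneally daily for five days. I'll harvest 14 days after the first injection and blot cortex beside positive and nontransgenic lysates, using 6E10 for human APP and Y188 for total APP. Dividing each total APP/GAPDH ratio by the nontransgenic mean ratio gives fold expression.

So the order I'll place is for ROSA-LNL-tTA, and I'll scale up once the blot shows enough APP, with the human protein appearing only after induction.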